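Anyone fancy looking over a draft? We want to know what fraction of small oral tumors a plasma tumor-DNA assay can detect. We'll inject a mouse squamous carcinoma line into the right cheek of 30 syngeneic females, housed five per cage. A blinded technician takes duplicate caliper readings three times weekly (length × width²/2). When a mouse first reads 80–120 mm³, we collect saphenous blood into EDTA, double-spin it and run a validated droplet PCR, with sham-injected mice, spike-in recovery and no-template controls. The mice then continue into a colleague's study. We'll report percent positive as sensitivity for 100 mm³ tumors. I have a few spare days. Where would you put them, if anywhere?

The blood handling leaves little to worry about. EDTA and double spinning limit background DNA from white cells, spike-ins reveal extraction losses, and the sham and no-template controls cover false positives. Saphenous sampling keeps the needle away from the tumor. The volume is small, but that is part of the assay's performance, provided it is reported. Cage mates might groom or bite an injected cheek, though fighting among females is uncommon enough that it does not justify single housing.

The calipers do more than measure, however. Taking duplicate readings means restraining the mouse and pressing on a small, vascular tumor at least four times. That could push tumor DNA and damaged cells into the circulation, and because a qualifying reading triggers the bleed, sampling may always follow soon after compression. Circulating DNA clears over minutes to a few hours, so you could be catching a brief pulse. Near the detection limit, a few extra copies turn a negative into a positive. Sham mice have no tumor to squeeze and cannot reveal this. The size of the effect is uncertain, but it would favor the assay.

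The jaws also enclose skin, cheek muscle and any swelling. A round 100 mm³ reading corresponds to about 5.8 mm across, and if one millimeter of that is other tissue, the tumor is nearer 57 mm³. Blinding and duplication cannot remove a bias shared by every reading, and because the mice go on to your colleague, no excised tumor will expose it. Your percentage could therefore be attached to the wrong size.

I would move the bleed to the morning after the qualifying reading, before anyone touches the cheek, which costs almost nothing and allows only modest growth. Then put the spare days into ultrasound of the first six or so qualifying tumors, immediately after their bleeds. If the imaged volumes fall within your window, keep the caliper rule and the 100 mm³ label. If they do not, image the remaining mice too and report sensitivity against the imaged volumes.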